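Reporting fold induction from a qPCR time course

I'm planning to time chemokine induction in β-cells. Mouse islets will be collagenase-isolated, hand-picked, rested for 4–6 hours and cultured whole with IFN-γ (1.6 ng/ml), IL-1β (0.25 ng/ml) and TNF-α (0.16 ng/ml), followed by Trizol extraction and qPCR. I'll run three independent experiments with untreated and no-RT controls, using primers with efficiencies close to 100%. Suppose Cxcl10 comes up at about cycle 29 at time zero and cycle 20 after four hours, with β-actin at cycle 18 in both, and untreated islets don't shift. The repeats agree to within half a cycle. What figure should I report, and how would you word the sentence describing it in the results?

With efficiencies near 100%, each cycle represents a doubling. Cxcl10 moves from 11 cycles behind β-actin to 2 cycles behind, so ΔΔCt is −9 and the induction is 2⁹, or 512-fold. Half a cycle either way corresponds to roughly 360- to 720-fold, so "about 500-fold" is the appropriate precision.

Whole islets contain a few resident immune cells, so could these be supplying the signal? Induced Cxcl10 is roughly a quarter as abundant as β-actin across the entire sample. Cells making up around 1% of the islet would need to express it at something like 25 times their own actin level to account for that. β-cells form most of a mouse islet and respond directly to these cytokines, so a small immune contribution would not change your interpretation.

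Calculate ΔΔCt separately for each experiment, do the statistics on those values, and convert the mean and its confidence limits to fold changes. You could then write:

"Treatment of isolated mouse islets with IFN-γ, IL-1β and TNF-α for 4 h increased Cxcl10 mRNA approximately 500-fold relative to time zero (normalised to β-actin; n = 3 independent experiments), whereas expression in untreated islets was unchanged."

Add your calculated confidence interval after the fold change, and give the cytokine concentrations in the figure legend.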